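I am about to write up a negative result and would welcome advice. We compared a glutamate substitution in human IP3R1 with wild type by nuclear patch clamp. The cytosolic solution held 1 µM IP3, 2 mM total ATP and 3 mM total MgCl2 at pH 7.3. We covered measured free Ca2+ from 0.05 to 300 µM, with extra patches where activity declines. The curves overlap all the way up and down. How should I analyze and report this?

Go ahead with the standard comparison. Overlapping curves can mislead when free ATP is saturating, as in a Mg-free 5 mM solution, because an inhibition mutant may then close normally. Your magnesium, however, binds most of your ATP. It leaves roughly 100 to 200 µM free, close to the receptor's EC50 of about 150 µM, so that concern does not apply.

Calculate open probability for each patch, and treat patches as your replicates. Fit the ascending and descending portions separately using Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p). A1 and A2 are the plateaus, K is the half-maximal Ca2+ concentration, and p describes steepness. Then report the mutant-to-wild-type ratio of inhibitory K values with its confidence interval, which shows how large a change you could have missed.

If that interval is tight around one and the other parameters agree, state that the substitution did not detectably alter Ca2+ inhibition in your conditions. List total ATP, total magnesium and calculated free ATP in the methods.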